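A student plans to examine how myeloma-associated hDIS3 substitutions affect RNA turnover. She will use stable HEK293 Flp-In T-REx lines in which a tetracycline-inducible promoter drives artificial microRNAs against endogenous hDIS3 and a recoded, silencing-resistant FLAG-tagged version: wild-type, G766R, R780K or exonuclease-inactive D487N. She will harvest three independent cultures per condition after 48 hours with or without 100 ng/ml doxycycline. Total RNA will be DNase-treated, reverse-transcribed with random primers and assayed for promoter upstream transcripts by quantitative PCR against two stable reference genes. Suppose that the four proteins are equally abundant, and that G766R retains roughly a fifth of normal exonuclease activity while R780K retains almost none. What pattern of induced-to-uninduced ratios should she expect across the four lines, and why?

Promoter upstream transcripts are normally scarce because the nuclear exosome destroys them rapidly, mainly through the exonuclease activity of hDIS3. Without doxycycline, all four lines retain endogenous enzyme and should have similarly low levels. Induction replaces much of that enzyme with the tagged version, so each ratio reflects how well the replacement works.

Could expression from an artificial promoter misplace the protein? This would matter if too little reached the nucleus. However, the constructs retain their nuclear targeting sequences, and any surplus in the cytoplasm would not remove the nuclear pool. All four also share the same tag and abundance, so overexpression is no reason to expect a different ranking.

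Wild-type protein should restore degradation. D487N cannot perform exonucleolytic decay, and the remaining endonuclease activity and other nucleases compensate poorly for these substrates. R780K, with almost no activity, should behave similarly. G766R should clear some of the RNA, although a fifth of normal activity need not mean exactly fivefold accumulation, because spare capacity and residual endogenous enzyme also affect turnover.

She should expect a ratio near 1 for wild-type, an intermediate increase for G766R, and the largest increases, probably severalfold or more, for the other two: **wild-type < G766R < R780K ≈ D487N**.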